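Does a stronger signal always mean more of the thing it stands for?

MPP8 is commonly mapped along chromosomes as a stand-in for HUSH, a gene-silencing complex. Since it can also sit there without HUSH, its signal may climb as the complex is lost. Measuring the defining subunit, TASOR, exposes the difference.

A fluorescent reporter stands in for pacemaker cells in zebrafish. In certain mutants that lack those cells, the fluorescence nevertheless spreads, because cells from the heart's covering express it and gather there. Both proxies have a second source, revealed by an independent identifier.

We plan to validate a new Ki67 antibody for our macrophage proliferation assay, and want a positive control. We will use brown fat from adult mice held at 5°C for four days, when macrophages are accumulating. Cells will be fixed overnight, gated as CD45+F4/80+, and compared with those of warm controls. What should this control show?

Our proxy is F4/80, and its second source is monocyte-derived dendritic cells. With a working antibody, expect Ki67 to rise. We could then wrongly certify the assay as detecting macrophage division, when it may be responding chiefly to other cells.

These dendritic cells expand in cold brown fat, and the evidence, so far from transcripts, puts most cycling in dendritic cells. Before adopting this control:

1. Exclude eosinophils and monocytes, and define macrophages by both CD64 and MerTK.
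2. Find dendritic cells in the remainder with CD11c and MHCII. MHCII alone also marks resident macrophages.
3. Compare Ki67 with a two-hour EdU pulse in each subset.
4. Accept the tissue as a macrophage control only if labelling rises without the dendritic cells. Otherwise, list it as a control for cycling "F4/80+ myeloid cells".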